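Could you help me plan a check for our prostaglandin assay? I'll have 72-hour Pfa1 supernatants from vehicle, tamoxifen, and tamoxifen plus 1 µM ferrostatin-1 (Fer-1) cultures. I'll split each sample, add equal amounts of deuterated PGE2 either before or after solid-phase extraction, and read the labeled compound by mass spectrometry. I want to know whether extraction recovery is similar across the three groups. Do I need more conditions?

Your three groups are enough. Extra cultures matter when you interpret the cells' own prostaglandins as evidence of rescue, because this Fer-1 exposure lowers their basal release in Pfa1 cells. Here you are reading a labeled compound added in a known amount after harvest, so cellular output doesn't set your reference.

For each sample, divide the peak area from the pre-extraction spike by that from the post-extraction spike and multiply by 100. If replicate recoveries agree across groups within your usual tolerance, use the same extraction for all three.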